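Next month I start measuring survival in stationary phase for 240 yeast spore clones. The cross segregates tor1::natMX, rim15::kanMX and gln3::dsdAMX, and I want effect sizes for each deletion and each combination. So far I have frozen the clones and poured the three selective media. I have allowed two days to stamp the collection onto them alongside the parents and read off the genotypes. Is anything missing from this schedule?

Yes, add time for 240 colony PCRs at GLN3, plus controls. Stamping usually serves for antibiotic markers, but dsdAMX can produce many more wrong calls. D-serine selection depends on nitrogen source and uptake, and your cross alters nitrogen regulation. Both parents could score correctly and the marker could segregate evenly while particular combinations are misread. Even random errors in a tenth of the clones would cost about a fifth of each GLN3 effect.

Order a flanking primer, a dsdAMX primer and a GLN3 coding-region primer, arranged so that the alleles separate on a gel. Use them together on the very stocks you will age, beside both parents and a template-free tube. Also type TOR1 and RIM15 in some 30 clones representing all combinations, and in every clone if that locus shows a real error.

Reserve a further session for repeating blank reactions, restreaking and checking ploidy in two-band clones, and retesting disagreements from single colonies. Log plate, PCR and final calls separately, leaving doubtful ones missing.

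The frequency of this problem is poorly established. If plates and PCR agree across your genotypes, stamping on that medium will do next time.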